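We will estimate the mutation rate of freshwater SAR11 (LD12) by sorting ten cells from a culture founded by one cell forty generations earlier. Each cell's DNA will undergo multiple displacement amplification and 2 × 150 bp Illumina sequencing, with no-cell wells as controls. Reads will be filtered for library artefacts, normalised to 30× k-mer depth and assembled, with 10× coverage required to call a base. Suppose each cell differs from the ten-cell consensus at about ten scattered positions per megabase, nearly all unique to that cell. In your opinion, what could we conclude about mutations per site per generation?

Let's put the implied rate on the board. Ten differences per megabase is 10⁻⁵ per site, and dividing by forty generations gives 2.5 × 10⁻⁷ per site per generation. Bacteria typically fall at roughly 10⁻¹⁰ to 10⁻⁹. With a genome of about 1.2 megabases, we would expect roughly 0.005 to 0.05 real mutations per cell, or less than one across all ten cells. We are seeing about 120.

Now we set the method's errors beside that. We begin with about one genome copy and amplify it a millionfold or more. The polymerase makes roughly one error per 10⁵ to 10⁶ bases copied, and damage during lysis, especially cytosine deamination, adds more. An error in an early copy can dominate its region because amplification is so uneven. Several false calls per megabase, or even ten, are therefore plausible. Requiring 10× coverage removes most random sequencing errors, but ten reads descended from one faulty copy simply agree with each other. Normalisation cannot restore their independence, and no-cell wells only reveal contamination.

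Could the organism really mutate that quickly? We would need a rate hundreds to thousands of times the usual one, beyond most repair-deficient strains. Finding changes unique to each cell does not help us decide, because both amplification errors and mutations in a rapidly expanded clone would be mostly private.

We therefore cannot estimate the mutation rate from these data. The differences are most likely almost all artefacts, and 2.5 × 10⁻⁷ is at best a very loose upper bound. Subtracting background would fail because its uncertainty exceeds the expected signal. We should instead propagate dozens of independent lines through repeated single-cell bottlenecks for hundreds of generations, then sequence bulk DNA from each line and the ancestor without whole-genome amplification. Fifty lines over 500 generations would yield roughly 3 to 30 real mutations at ordinary rates.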